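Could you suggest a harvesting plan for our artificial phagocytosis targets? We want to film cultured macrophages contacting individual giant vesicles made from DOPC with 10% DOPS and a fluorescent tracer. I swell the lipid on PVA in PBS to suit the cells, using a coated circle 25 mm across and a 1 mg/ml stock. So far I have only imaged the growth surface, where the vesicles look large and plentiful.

Aim for a sparser film, and wash the vesicles off softly. At the salt level of PBS, plentiful growth usually means domes pressed together and attached to the PVA. If you tap them loose as people do in low-salt buffer, your macrophages are likely to meet whole aggregates. Avoid the sonicator too, because it produces smaller targets carrying debris and tubules.

Your circle covers about 4.9 cm², so begin with 6.4 µl of stock, spread uniformly, for 1.3 µg/cm². Vacuum dry for a minimum of two hours and swell for about an hour in 1 ml of PBS. Without knocking the dish, bring your tip close to the film and gently pipette 200 µl up and down.

Using a cut tip, put a sample on glass pretreated for five minutes with 3 mg/ml beta-casein. You want lone, clean vesicles of about 10–100 µm. If they are bunched, cut the lipid further.

DOPS is charged, and the evidence here is qualitative and comes from DOPC alone. Before using cells, harvest parallel dishes by tapping and by pipetting, and count the single, clustered and damaged vesicles.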